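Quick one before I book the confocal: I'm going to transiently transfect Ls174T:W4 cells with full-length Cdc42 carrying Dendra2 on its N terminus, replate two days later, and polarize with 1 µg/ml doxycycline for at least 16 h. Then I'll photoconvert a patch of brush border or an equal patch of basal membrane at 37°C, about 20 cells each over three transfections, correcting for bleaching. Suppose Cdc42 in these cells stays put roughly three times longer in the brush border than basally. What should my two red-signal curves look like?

Let's start with what red intensity reports: converted Dendra2 still inside our patch. Once we correct for bleaching, it falls as Cdc42 diffuses sideways or leaves the membrane. Synthesis adds only green protein, and degradation is too slow to matter over seconds to minutes.

We might worry that Dendra2, somewhat larger than Cdc42 itself, spoils targeting or binding. To erase a threefold difference, it would have to disable much of the apical retention. But membrane anchoring uses the prenylated C terminus, which we leave free, and N-terminal fusions generally keep their effector binding. That failure is unlikely, and brush border enrichment in green is a useful check.

What could hide the difference? We also convert some cytosolic protein, especially in bright cells where overexpression saturates binding partners. That pool should disperse within about a second or two, adding an early drop while leaving the slower membrane decay readable. Modestly expressing cells keep it small.

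What could mimic it? Microvilli pack extra membrane into the patch and lengthen the escape route, so even a passive membrane protein could linger. That could contribute appreciably, but it concerns why Cdc42 stays, and we would need a lipid-anchored Dendra2 control only to claim specific tethering. If residence were really the same at both sites, our normalized curves would overlap, however much brighter the brush border started.

So, normalized to the first frame after conversion, we should see two falling curves, with the brush border above the basal one and a half-time roughly three times longer. For illustration, with simple exponential decays, the brush border retains about 80% when the basal patch reaches 50%, and reaches 50% when the basal patch is near 12%. Go ahead and book, and image fast enough to catch several frames before the basal signal halves.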